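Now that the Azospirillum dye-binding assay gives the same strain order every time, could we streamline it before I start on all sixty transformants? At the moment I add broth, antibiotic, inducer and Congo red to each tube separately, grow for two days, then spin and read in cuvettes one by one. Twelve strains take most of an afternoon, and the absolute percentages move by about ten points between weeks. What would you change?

I'd switch to a master mix and a plate reader. Separate additions probably contribute to the weekly drift, and cuvettes take up your afternoon.

1. Mix broth, antibiotic, inducer and Congo red once per run at your current concentrations, with 10% extra. Use one dye stock for the whole screen. If your antibiotic is gentamicin, leave it out, as it can precipitate the dye and mimic binding. In that case, select in the starters, wash them and check plasmid retention at harvest by plating with and without antibiotic. Other aminoglycosides may behave similarly, so first compare sterile mix with and without the drug.

2. Keep your tubes, volume and shaking, since aeration affects Azospirillum aggregation. Match starting densities and fix the harvest time.

3. Spin in batches, transfer 200 µL of each supernatant to duplicate wells and read at your usual wavelength.

4. Incubate and spin three sterile tubes of the same mix as your zero-binding reference, and blank with dye-free broth. A red pellet in those tubes means dye is precipitating.

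5. Run about twenty transformants per batch, always with the empty-vector control and a known high and low binder. Report binding relative to the control, and aim for three independent cultures each, shuffled between batches.

Run your twelve known strains this way once, reading both cuvettes and plate. If the order holds, go ahead, as a ten-point shift with stable ranking is fine for screening. Normalise to pellet protein if growth differs noticeably.

Deep-well blocks would save more time if you have a plate centrifuge, but check the ranking again because aeration will change.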